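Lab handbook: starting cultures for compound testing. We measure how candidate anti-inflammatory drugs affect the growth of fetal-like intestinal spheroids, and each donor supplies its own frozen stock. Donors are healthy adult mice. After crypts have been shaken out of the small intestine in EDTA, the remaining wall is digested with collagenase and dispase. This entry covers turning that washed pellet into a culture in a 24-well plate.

These cells form spheroids far more reliably if they attach to a surface first. Mixed straight into gel, roughly two donors in three yield nothing.

1. Set 150–200 µL Matrigel per well at 37°C to provide that surface.
2. Add cells in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium so they can settle.
3. Allow one hour at 37°C for attachment, the decisive step.
4. Gently remove the liquid, then enclose the cells under 100–150 µL Matrigel.
5. Once set, feed 500 µL ENR with 10 µM Y-27632 to support survival.

Evidence comes from one laboratory, so pilot a few donors.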